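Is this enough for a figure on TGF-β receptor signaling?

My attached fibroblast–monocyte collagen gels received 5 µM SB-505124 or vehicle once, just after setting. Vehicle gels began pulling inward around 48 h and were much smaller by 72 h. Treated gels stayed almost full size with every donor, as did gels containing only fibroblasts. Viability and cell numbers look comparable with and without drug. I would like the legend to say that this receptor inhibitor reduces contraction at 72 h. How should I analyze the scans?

The standard approach is to dose once at setup and read the endpoint, and its flaw is that it can miss a pathway that matters later. Tofacitinib, for example, can look inactive in these cultures when given immediately, despite largely stopping contraction if withheld until 24 h. When early treatment leaves gels shrinking normally, you therefore need a delayed arm before dismissing the target.

Your treated gels stayed open. The dose evidently acted at a time that mattered, so there is no false negative to investigate, and your claim needs no further dosing schedule.

Go ahead with the ordinary analysis. For each scan, subtract final area from uncontracted area, divide by uncontracted area and multiply by 100. Take one mean per donor and condition, and compare inhibitor with vehicle in a paired analysis. Plot the donor pairs, with the fibroblast-only and viability controls nearby.

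Your legend can say that 5 µM SB-505124 added at 0 h reduced contraction at 72 h. Keep the addition time in that sentence, since it defines the treatment you tested.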